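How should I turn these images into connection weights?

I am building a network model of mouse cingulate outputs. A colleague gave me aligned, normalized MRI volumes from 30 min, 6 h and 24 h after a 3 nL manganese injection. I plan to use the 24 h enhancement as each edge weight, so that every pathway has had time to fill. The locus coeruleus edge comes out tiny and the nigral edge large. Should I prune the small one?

Keep that edge until you have examined 6 h. Manganese reaches the brainstem within a few hours, and the source is almost empty a day later. The distant locus coeruleus can thus brighten and fade, while the nearer nigra and globus pallidus keep gaining, possibly through the striatum. Your weights could penalize direct targets and reward relayed ones.

Compute 100 × (S(t)/S(30 min) − 1) from mean regional intensity at both times, and retain early responders once you have excluded ventricular spillover. Check rising regions against anatomical tracing, because timing alone cannot count synapses.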